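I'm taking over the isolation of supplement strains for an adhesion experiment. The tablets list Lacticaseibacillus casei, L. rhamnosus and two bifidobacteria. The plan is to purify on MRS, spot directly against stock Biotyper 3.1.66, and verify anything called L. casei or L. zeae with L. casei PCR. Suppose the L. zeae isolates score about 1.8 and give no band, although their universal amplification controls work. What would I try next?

I'd have chosen a confirmatory test by taking a shaky name and stepping to its closest relative. That assumes a matching program makes its mistakes in order of kinship. It needn't: within a group of similar profiles, preparation quality and which strains happen to be on file probably influence the winner.

So the blank lanes could be perfectly correct. I could lose a week lowering annealing temperatures until something appeared, or decide by elimination that I had real L. zeae and attach my adhesion data to the wrong species.

The candidate I'd have skipped is L. rhamnosus. With thirteen reference spectra it looks too well covered to be missed, yet it's the likeliest identity of a directly spotted probiotic isolate scoring 1.7–2.0 as L. zeae on this library. That's one laboratory's finding, but the tablet label supports it.

Next, then, I'd put the same DNA through L. rhamnosus PCR, with primers known to exclude L. zeae and L. casei. I'd want a band from reference L. rhamnosus and none from those two or L. paracasei, followed by independent confirmation before relabelling any tube. In fact, I'll change the plan now so that weak L. zeae calls get this assay first.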